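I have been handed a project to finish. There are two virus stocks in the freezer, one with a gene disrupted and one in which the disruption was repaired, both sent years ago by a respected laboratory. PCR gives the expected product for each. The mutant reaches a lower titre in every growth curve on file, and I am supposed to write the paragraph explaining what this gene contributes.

I should sequence the entire genome of both working stocks before crediting the gene. PCR checked one locus, and even a reputable laboratory's pair can differ by a dozen or more protein-altering mutations elsewhere. More growth curves would just reproduce their effects. I will align both read sets to one reference and check that the repaired virus shares the mutant's near-fixed variants and adds none. If only the disruption separates them, I can attribute the defect to it. Otherwise, I will rebuild from one clone and resequence. Meanwhile, my paragraph must say that other mutations have not been excluded.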